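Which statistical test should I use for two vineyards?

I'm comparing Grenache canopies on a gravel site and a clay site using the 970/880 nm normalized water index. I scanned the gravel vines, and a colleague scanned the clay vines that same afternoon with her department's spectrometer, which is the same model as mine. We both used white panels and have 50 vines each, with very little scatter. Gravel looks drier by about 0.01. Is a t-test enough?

Most people would run the t-test, trusting the panels to have made the instruments equivalent. However, one model can be sold with different mirrors and gratings, and these can leave an offset at 970 nm after referencing. Your entire result equals roughly a 2% error in R970/R880. Low scatter cannot rule that out.

Get both build sheets, then meet and scan the same vines simultaneously, covering your wettest to driest canopies. Use one panel and the same distance, field of view and smoothing. Little is known about typical offsets, so this is how you learn whether you have one.

For each vine, subtract her index from yours and chart that against your joint average. Add the mean difference to her original data if there is no trend, or fit a Deming line if there is. Confirm agreement on different vines another day. Now compare vineyards, including the correction's uncertainty, which a plain t-test omits.

If you can't meet, these readings cannot distinguish vineyard from spectrometer. Measure leaf water potential at both sites instead.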